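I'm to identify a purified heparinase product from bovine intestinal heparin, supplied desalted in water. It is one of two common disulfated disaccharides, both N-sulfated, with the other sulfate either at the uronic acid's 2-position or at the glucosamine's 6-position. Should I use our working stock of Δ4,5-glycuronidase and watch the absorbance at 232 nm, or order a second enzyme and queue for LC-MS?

One outcome of the quick test would have me reading meaning into an unchanged sample. That's unsafe whenever a reaction can stall for reasons besides the one being tested. It happens with 3-O-sulfated heparin tetrasaccharides, which often withstand glycuronidase despite a free 2-OH, and need Δ4,5 2-O-sulfatase and a UV comparison instead.

Could my free-2-OH candidate stall like that? It's an ordinary disaccharide with no 3-O-sulfate, and a standard substrate for this enzyme. It even has the 6-O-sulfated glucosamine that the enzyme prefers. The other candidate is blocked by its 2-O-sulfate, so the two will behave differently.

I'll run the usual glycuronidase assay. Loss of absorbance will mean the 6-O-sulfated isomer, and persistence the 2-O-sulfated one.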